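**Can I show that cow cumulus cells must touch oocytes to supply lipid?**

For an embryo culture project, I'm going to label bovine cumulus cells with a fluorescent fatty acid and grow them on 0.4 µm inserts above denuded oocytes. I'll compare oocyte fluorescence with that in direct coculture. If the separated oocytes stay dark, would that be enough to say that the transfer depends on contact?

**Best answer:** Not by itself. Dormant colorectal cancer cells can stay dark beneath labeled neutrophils in such inserts, yet fluoresce in those neutrophils' conditioned medium. That is qualitative evidence from a single cell pair, so only trying it will tell you about oocytes. Incubate some in unfiltered medium from labeled, washed cumulus cells. Run final-wash and probe-only controls and check donor viability, because escaped dye or debris could also label them. Verify any signal with isotope-labeled fatty acid. If that confirms transfer, conclude that contact isn't required, whatever the insert shows.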